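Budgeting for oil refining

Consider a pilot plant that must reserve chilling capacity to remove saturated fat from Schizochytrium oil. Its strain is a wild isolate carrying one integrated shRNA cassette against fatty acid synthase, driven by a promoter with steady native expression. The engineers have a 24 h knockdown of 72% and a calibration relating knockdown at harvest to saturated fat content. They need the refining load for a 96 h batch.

The transcript was measured three days before harvest. Over that interval, silencing in Schizochytrium tends to slacken however steady the promoter, possibly because the organism lacks an amplifying RNA-dependent RNA polymerase. Using 72% would probably understate the load.

Subtract about 20 percentage points, roughly the benefit of supplying that polymerase, and read the calibration at 52%. Because this correction is indirect, also calculate loads at 37% and 67%. If those extremes call for different equipment, obtain a 96 h transcript measurement before making the reservation.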